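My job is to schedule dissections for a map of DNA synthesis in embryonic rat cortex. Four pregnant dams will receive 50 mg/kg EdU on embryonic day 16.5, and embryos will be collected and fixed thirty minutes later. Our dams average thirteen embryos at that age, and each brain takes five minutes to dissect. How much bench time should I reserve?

I would be predicting a treated head count from an untreated one, and treatments can deplete what they are meant to probe. In liver flukes, prolonged high-dose hydroxyurea leaves dividing cells scarce even after washout, possibly by killing them. Likewise, EdU above about 25 mg/kg can reduce rat litters by birth, probably through damage over successive divisions, so for dams going to term I would lower the dose.

But such losses take time. Thirty minutes is a small fraction of one cell cycle, and no embryo can be resorbed in it. Those present at injection will be there at collection.

I will plan on the usual 52 or so brains, or 260 minutes of dissection, and reserve five hours including setup.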